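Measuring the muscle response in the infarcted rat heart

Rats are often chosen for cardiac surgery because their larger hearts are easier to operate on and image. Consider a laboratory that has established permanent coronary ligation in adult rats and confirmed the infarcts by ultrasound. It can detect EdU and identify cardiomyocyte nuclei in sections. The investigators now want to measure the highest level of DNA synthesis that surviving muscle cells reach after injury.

Locate the peak before measuring it. Give separate groups four daily EdU injections in windows staggered across three weeks, keeping dose and harvest delay constant. The inflamed first week is tempting, but EdU labels briefly and cardiomyocytes can respond much later. In permanently ligated adult male FVB/NJ mice, limited evidence places the peak around days 12–15, with first-week labeling capturing a tenth or less. Even then, only about 0.5% of border and 2% of infarct cardiomyocyte nuclei label. Rats may differ, so let their own time course set the schedule.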